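Dear student,

A hasty reader of whole-cell assays would decide that the regulator DLC1 does nothing to the signalling protein Rho in blood vessel cells, since total active Rho stays high. Yet DLC1 can block activation at the bottom membrane. Activity elsewhere in the cell swamps the loss.

Likewise, bacteria given a barely inhibitory dose of some antibiotics can look resistant in their average spectrum. Some cells shift one way and others the opposite way, so the mean hardly moves. In both cases, adding unlike parts together erases a strong response. Now consider your plan.

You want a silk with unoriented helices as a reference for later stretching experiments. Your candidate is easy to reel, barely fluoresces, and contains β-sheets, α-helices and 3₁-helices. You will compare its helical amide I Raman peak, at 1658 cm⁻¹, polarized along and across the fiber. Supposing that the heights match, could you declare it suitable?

That peak is also a total. Like the two groups of bacteria, its contributors pull against each other: axial α-helices scatter more strongly in parallel polarization, and axial 3₁-helices in perpendicular. They can probably cancel, though the evidence comes from one silk. You could therefore adopt a well-aligned fiber as your standard of disorder.

You cannot isolate these helices as one would a membrane or a cell, so use bands where they balance differently. Fit both spectra jointly over 1150–1750 cm⁻¹, including 1266, 1241 and 1416 cm⁻¹. If 1266 and 1416 are clearly polarized, the helices are oriented and you need another reference. Don't judge from 1241 alone, since β-sheets contribute there. Accept the silk as consistent with random only if all the helical bands are isotropic within small uncertainties.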